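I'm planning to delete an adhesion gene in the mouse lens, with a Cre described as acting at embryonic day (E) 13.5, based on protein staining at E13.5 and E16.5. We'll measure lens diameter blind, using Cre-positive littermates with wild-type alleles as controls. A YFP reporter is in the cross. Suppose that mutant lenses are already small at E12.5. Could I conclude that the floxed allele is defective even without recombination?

Cre toxicity would be the obvious objection, but your controls carry Cre too. The weak link is that your argument orders two events using a first sighting of one of them. A first sighting is only an upper bound on onset, because earlier ages went unsampled and protein lingers after its gene is cut out. Your E12.5 lenses might have been mutant for some time. You would then blame the allele for a real, early requirement for the gene.

I can't tell whether your lens driver starts early, but the testis offers a warning. AMH-Cre carries a conventional date of E14–15, although it can activate a reporter throughout the Sertoli population by E12.5 and remove the target protein roughly a day later. That timing isn't found in every lab, and documenting onset requires looking before E12.5.

Make the equivalent check before concluding anything. Stain lenses daily from E9.5 to E12.5 for YFP and your protein, and test for excision by PCR. Also measure Cre-negative floxed homozygotes. An allele that is faulty without recombination should shrink those lenses too, whereas early deletion should leave them normal and show excision preceding the defect.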